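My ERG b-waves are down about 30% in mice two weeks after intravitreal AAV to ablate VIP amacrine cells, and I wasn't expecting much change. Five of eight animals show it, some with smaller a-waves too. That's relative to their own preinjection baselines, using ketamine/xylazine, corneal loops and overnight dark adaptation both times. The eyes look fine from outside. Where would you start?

I'd start with OCT and fundus imaging of all eight. Losing VIP amacrines shouldn't reduce a-waves, so I'd suspect these, in order:

- Injection damage, such as detachment or lens injury, should show on imaging. Use 1 µL or less, injected slowly.
- Vector inflammation or toxicity would give vitreous cells or outer nuclear thinning. Try five- to tenfold less virus and check endotoxin.
- Recording variation can reach 30%. Repeat alongside uninjected mice at 37°C, matching dilation, loop position and time under anesthesia.

Meanwhile, check b/a ratios in your existing traces. Preserved ratios suggest photoreceptor loss or electrode contact, while lower ones suggest inner retinal effects. If the deficit persists, section for off-target cell loss, and include vehicle and vector-injected Cre-negative controls next time, assuming it's Cre-dependent.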